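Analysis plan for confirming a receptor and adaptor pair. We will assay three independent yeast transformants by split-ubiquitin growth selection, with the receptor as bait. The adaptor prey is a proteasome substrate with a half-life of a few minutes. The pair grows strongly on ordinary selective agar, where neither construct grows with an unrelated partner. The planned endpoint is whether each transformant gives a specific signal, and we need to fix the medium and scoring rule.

Rapid destruction of a partner can hide an interaction in this type of assay, so a negative would call for a retest on plates containing MG-132, DMSO and SDS. This pair, however, already gives a clear signal with clean controls on ordinary agar. Whatever the adaptor's turnover, enough is present to drive the reporter. We will therefore use ordinary selective and growth-control plates and spot the unrelated partners alongside. A transformant will count as positive when it grows under selection and its matched negative controls do not.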